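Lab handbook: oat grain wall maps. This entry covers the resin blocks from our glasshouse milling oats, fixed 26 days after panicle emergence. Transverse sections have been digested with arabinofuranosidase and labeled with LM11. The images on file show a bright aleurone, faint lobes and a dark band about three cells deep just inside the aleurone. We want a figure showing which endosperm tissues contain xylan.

A quick figure would wrongly show that band as xylan-free. Its xylan stays hidden after arabinose removal, probably by acetyl groups.

1. Soak sections in 2 M urea for 30 minutes to swell the walls, then rinse in PBS.
2. Apply NaOH to remove esters. Pilot 0.1 M for 30–60 minutes at room temperature, checking that sections survive.
3. Wash to neutrality to protect the antibody, then block and label.
4. Image beside enzyme-only sections at identical settings to locate masking.
5. Map from the alkali-treated sections, because these should label the band strongly.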